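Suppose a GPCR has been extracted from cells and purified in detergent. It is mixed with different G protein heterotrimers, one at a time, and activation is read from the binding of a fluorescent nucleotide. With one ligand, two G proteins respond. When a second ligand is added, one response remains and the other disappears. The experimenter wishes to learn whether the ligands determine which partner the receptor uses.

Each signal depends on the active states the receptor occupies, and those depend on both its ligands and its surroundings. A response could therefore vanish because the ligands exclude that partner in any setting, or because that ligand-bound receptor couples poorly in a micelle. Both explanations allow the other responses to survive, even in LMNG with cholesteryl hemisuccinate. Replicates and positive controls share the detergent, so they cannot separate the two. It follows that you must hold the ligands constant and change the environment.

1. Limit thermal damage. Find the temperature at which half of radioligand binding survives 30 minutes, and work well below it.

2. Establish the pattern. Test every G protein without ligand, with each ligand, and with both, titrating to saturation. Begin with 20 nM receptor, 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS for 10 minutes at 15 °C, if stability permits.

3. Make the decisive comparison by repeating the whole panel in lipid, preferably from the same preparation. One option is 12% bicelles of DMPC:CHAPSO at 2.8:1. Since basal activity may also shift, use Dunnett's test against the ligand-free baseline within each environment.

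4. Carry the panel, including the ligand combination, into cells. Measure IP1 for Gq and cAMP for Gs. Include full-length receptor, since truncation can alter coupling. For glutamate receptors, coexpress a transporter to lower ambient glutamate.

5. Draw the conclusion. Recovery in lipid means that the loss depends on the environment. Continued absence in lipid and cells supports ligand-directed selectivity. If you have only detergent data, name the detergent, describe the loss, and say that it may reflect the missing bilayer and needs testing in lipid.

The evidence for such recovery is narrow, and its mechanism is unproven, so let step 3 decide for your receptor. Recovery neither excludes distinct active conformations nor establishes coupling in native tissue. Selectivity already shown in membranes is free of this concern.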